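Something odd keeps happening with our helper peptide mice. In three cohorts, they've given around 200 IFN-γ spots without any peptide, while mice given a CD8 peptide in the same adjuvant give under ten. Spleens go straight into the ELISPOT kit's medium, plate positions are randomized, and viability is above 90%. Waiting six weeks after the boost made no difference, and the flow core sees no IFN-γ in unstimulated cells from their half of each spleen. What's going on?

I suspect the helper peptide mice have T cells that respond to something in the kit's medium. Even serum-free media can contain albumin and other proteins, and one immunogen may prime cells that react while another doesn't. That would explain a lasting, group-specific response that disappears in the core's hands, assuming they use different medium. Cross-reactivity is plausible but unproven. Check what the kit's medium contains, and whether the peptide was conjugated to, dissolved with, or resembles a serum protein.

The other good candidate is real ongoing secretion driven by persistent antigen, since an oil depot can outlast six weeks. Flow doesn't exclude this: 200 spots from 400,000 cells is only 0.05%, which a short intracellular stain can miss.

Split each spleen from both groups at harvest between the kit's medium, the core's medium and base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics. Give the RPMI no serum, albumin or serum substitute, and keep the assay within 24 hours, since it may not sustain longer cultures. Use each medium throughout, including washing cells and rinsing out the blocking solution. Test no peptide, irrelevant peptide and matching peptide, and add FBS or BSA back to some RPMI wells.

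If the background collapses in RPMI while the peptide response survives, use RPMI for all groups and remove any bovine protein from the immunogen. Subtracting background from your earlier counts may understate the response, since the same cells could respond to both medium and peptide. If the peptide response collapses too, check viability and a positive control.

If the spots persist everywhere, put purified CD4 cells on naive splenocytes. Losing the background then suggests antigen carried over on presenting cells, and gives you a cleaner assay. If it remains, report it alongside the peptide counts as spontaneous secretion, which doesn't by itself prove activation in vivo.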